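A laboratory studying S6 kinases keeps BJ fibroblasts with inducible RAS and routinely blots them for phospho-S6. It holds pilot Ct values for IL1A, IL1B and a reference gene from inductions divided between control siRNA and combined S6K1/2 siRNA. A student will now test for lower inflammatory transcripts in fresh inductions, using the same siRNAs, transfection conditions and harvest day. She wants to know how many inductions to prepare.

Each PCR cycle roughly doubles the product. Reducing a transcript by a fraction r therefore delays its normalized threshold crossing by δ = −log2(1 − r) cycles.

Where should r come from? Knockdown data would overstate it if she were switching to LY2584702, which suppresses phospho-S6 yet only slightly lowers these transcripts in RAS-senescent fibroblasts. She is repeating the knockdown itself, so her pilot supplies r directly.

Both halves of an induction share its baseline, which cancels when their ΔCt values are subtracted. If those differences have standard deviation s, their mean over n inductions has standard error s/√n.

Testing each of two genes at two-sided α = 0.025 sets the threshold at 2.24 standard errors, and 80% power requires another 0.84. Setting δ√n/s = 3.08 gives n ≈ 9.5(s/δ)². Adding about three allows for using a t test, so n ≈ 9.5(s/δ)² + 3.

For illustration, r = 0.5 and s = 0.6 give seven inductions after rounding up. She should insert her own estimates for each gene and prepare the larger number.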